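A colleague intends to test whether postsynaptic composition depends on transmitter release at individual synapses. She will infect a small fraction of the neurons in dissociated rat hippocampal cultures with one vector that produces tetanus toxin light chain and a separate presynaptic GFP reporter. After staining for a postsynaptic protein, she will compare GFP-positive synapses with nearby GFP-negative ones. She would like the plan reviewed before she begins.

A quick finding of "no difference" could wrongly dismiss a role for release. Her green terminals will be silenced, but in these cultures many terminals lacking intact VAMP2, which the toxin cuts, are not detectably green. They may be a small share of all neighbors, yet any silent ones counted as active will narrow a real gap.

She should give sister cultures the reporter alone, match the ages at infection and imaging, and compare spines clearly contacted by green terminals in both groups. This sacrifices same-dendrite pairing, and its justification is that it excludes toxin, since its advantage over neighbors has not been measured.

If pairing is essential, she should stain both culture types for bassoon and intact VAMP2 across several preparations, picking GFP-negative neighbors with the VAMP2 channel hidden. Most toxin-free terminals must stain, and green toxin terminals must not. Closely matching VAMP2-negative fractions then make neighbors reasonable controls. An excess in toxin cultures makes them suspect without revealing why. Unless that check passes with good precision, she should use the reporter-only sisters.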